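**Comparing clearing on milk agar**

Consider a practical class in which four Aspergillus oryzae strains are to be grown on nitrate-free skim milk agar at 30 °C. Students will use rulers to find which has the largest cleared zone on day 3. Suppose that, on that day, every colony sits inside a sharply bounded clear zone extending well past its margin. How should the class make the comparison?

The plates should be measured at once. A. oryzae can grow over its halo at 30 °C, and when it does, immediate scoring can underrate or miss a producer. Seven further days at 4 °C are then one workable way to obtain a readable zone. Here, however, every clearing boundary is already exposed, and the question concerns day 3. A halo measured after storage would no longer represent that day alone. Record the colony and clearing diameters as the plates leave the incubator, average any replicates, and compare the four strains on those readings.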